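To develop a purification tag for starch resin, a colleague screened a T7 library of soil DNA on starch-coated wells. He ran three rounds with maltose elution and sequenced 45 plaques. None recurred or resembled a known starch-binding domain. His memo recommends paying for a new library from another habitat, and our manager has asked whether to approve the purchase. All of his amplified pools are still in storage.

Approving the purchase on this evidence could mean discarding a perfectly good source of tags. His result is just what a library with rare binders would give. Net gains on glycan surfaces can be around 15-fold per round, which turns one copy in 10⁸ into only about 34 per million after three rounds. A replacement library screened the same way could look equally barren.

He should first calculate the length of the selection as log(target odds / starting odds) divided by log(gain per round). For one binder per nine other phages, starting at 10⁻⁸, gains of 10 to 15 require six or seven rounds. I recommend taking the stored pool through round eight, sequencing recurring inserts, and testing the purified proteins on starch. Because the assumed gain is only a rough guide, he should measure it alongside, with a known starch binder diluted into insertless phage.

Defer the order until then. If that control emerges from 10⁻⁸ while the library yields no verified binder, the case for new material will be much stronger.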